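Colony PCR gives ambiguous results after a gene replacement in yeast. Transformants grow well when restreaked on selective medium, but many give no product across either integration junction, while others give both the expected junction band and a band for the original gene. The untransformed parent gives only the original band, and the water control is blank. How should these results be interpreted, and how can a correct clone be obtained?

Clones without junction bands probably carry the marker elsewhere, although their PCRs may simply have failed. Those with both bands are either mixed colonies or retain a second gene copy.

1. Streak junction-positive clones to single colonies on selection, twice, to remove parental cells and residual DNA.
2. Extract DNA and test both junctions, an internal gene fragment and an unrelated control locus.
3. Keep clones with both junctions and no internal band, then confirm with primers flanking the whole locus.

If both alleles persist, suspect diploidy or a duplication, especially if the gene is essential. Delete the second copy with another marker, or sporulate a heterozygous diploid. Two viable, marker-free spores per tetrad indicate essentiality, requiring a covering plasmid. If correct integrants are rare, lengthen the homology arms to 300 to 500 bp.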